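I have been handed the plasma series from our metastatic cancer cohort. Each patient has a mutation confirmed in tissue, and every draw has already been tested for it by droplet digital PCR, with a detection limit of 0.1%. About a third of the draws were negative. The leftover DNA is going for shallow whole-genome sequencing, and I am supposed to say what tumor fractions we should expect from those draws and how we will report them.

The usual reasoning would have me double 0.1% and promise values under 0.2%, but that makes one locus speak for the whole genome. A draw lacking the tracked mutation can still carry substantial tumor DNA, so my plots need room for tens of percent.

Nor can I predict what truly low samples will read. ichorCNA sometimes levels off near 5%, even at 6× with low-purity settings. In many datasets it drops under 3%, or to zero despite tumor DNA being present. Nobody has established why, so I need our own floor.

I will run healthy plasma kept out of the reference panel, plus patient draws with independent evidence of low burden. The patient draws matter most, since healthy donors can make the floor look too low. I will also correlate estimates with ddPCR within each quartile of positive allele fractions. If estimates flatten while allele fractions keep dropping, I will label that band unquantifiable.

Negatives well above the floor are plausibly real. I will check those against tissue copy number, neighboring draws and clinical course.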